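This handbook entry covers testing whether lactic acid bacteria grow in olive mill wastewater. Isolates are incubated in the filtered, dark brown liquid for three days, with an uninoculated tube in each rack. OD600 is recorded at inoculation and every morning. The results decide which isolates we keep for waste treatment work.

1. Read each sample against water, centrifuge it, and read its supernatant identically. The uninoculated tube cannot reveal color removed by cells.
2. Subtract the supernatant reading at every time point, and score rises beyond replicate noise as growth. Otherwise, fading can cancel modest growth. Clostridium thermocellum can lighten poplar hydrolysate enough to give negative readings.
3. Compare culture supernatants with the uninoculated supernatant, because fading by our isolates is unconfirmed.
4. Count cells before rejecting a flat culture, since this correction still needs checking in olive wastewater.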